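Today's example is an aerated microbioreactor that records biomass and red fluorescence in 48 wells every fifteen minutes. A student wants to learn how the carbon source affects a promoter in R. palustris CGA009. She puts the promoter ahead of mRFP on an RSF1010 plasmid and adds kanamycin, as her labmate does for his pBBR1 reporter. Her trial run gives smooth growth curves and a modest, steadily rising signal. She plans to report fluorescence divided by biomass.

Ask yourselves how much of that biomass contains the reporter. The instrument counts every cell, and on kanamycin this origin can average less than one plasmid per chromosome. Her labmate's success offers no protection, because maintenance depends on the combination of origin, marker and cargo.

She should make gentamicin, at 300 µg/mL, her starting choice and test it in two ways. In spare wells, she follows wild type with each antibiotic to see how soon growth ceases, then spreads those cells on drug-free plates and waits ten days. Expect kanamycin to take roughly twice as long to act. Whether weak killing causes the plasmid shortage remains unsettled.

Then she harvests her own reporter strain in mid-exponential growth and measures total DNA by qPCR, with efficiencies between 90 and 110%. Plasmids per chromosome equals marker copies divided by copies of dxs, a single-copy gene. Anything below one fails, however smooth the curves look. Flow cytometry will also reveal the dark cells that a well average conceals. Only then should she compare carbon sources.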